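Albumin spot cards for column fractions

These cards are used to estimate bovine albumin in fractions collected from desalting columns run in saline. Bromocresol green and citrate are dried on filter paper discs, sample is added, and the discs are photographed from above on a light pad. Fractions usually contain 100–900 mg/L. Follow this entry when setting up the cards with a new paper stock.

1. Start with 2.5 mM dye in 10 mM citrate at pH 5. The familiar solution recipe, near pH 4, can give two- to threefold less slope on paper.
2. Calibrate pH 4, 5 and 6 together in triplicate, reading red intensity at 15 minutes, because the supporting evidence is limited.
3. Choose by slope, linear range and detection limit, since blank colour alone misleads. Expect pH 6 to narrow the range.
4. Strengthen the buffer only if samples require it. Excess citrate flattens the curve and can bend it.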